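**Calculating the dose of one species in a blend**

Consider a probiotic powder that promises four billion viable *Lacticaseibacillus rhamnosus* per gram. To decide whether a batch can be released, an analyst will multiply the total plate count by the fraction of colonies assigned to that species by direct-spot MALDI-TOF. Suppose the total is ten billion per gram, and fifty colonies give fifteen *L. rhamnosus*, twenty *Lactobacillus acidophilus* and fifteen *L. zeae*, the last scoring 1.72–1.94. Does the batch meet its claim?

The verdict rests on the last fifteen colonies, which are probably *L. rhamnosus* too. When supplement colonies are spotted directly on a Microflex LT and matched to the stock Biotyper 3.1.66 library, some members of that species receive the name *L. zeae* at 1.700–1.999. Their best matches omit *L. rhamnosus* altogether. With another library, such calls count simply as unresolved and still need DNA testing.

Taken literally, the names give 15/50 of ten billion, or three billion per gram, and the batch appears to fall short. Reducing the weak calls to genus gives the same low figure.

The identities must therefore be settled before the arithmetic. Subculture the fifteen colonies, prepare DNA, and test it first with the primers PrI/RhaII, which amplify *L. rhamnosus* but not *L. zeae*. Run positive and negative controls, and verify positives with a second species-specific PCR.

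All or nearly all are expected to amplify, bringing the estimate to about six billion per gram. The analyst should add the confirmed colonies to the numerator and base release on that corrected count.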